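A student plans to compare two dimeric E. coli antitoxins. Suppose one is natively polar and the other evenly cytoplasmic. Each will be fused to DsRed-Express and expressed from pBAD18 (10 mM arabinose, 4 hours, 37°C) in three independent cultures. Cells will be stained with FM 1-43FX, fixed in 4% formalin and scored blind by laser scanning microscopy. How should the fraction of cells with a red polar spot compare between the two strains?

Let's draw what each fusion can bind. The antitoxin end pairs with another antitoxin, while DsRed-Express, despite its faster maturation and improved solubility, still forms a tetramer. Each tetramer therefore carries four antitoxin subunits, and each of those can find a partner on a different tetramer. We have the ingredients for a crosslinked network.

Would enough of it form to matter? Some antitoxins might pair within one tetramer, closing off growth, and at very low concentrations we might get only small assemblies. But we are inducing a multicopy plasmid strongly for four hours, which favours bridging. Large assemblies are excluded from the nucleoid and collect at the poles, so a normally cytoplasmic protein can produce a convincing polar spot. This could affect much of the population, and blind scoring would faithfully count those spots.

We might also wonder whether FM 1-43FX emission leaks into the red channel. It can, but it would mainly trace the cell outline, and a dye-only sample would reveal it. It is a much smaller concern than the tag.

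So we should expect polar spots in a large fraction of both strains, with the true difference reduced or lost altogether. We can't predict exact percentages, and similar scores would not mean that the native proteins share a location. The student should switch to a well-behaved monomeric tag, such as mScarlet-I, express it near native levels, and confirm the pattern by immunofluorescence of the untagged proteins. DsRed-Express alone is an inadequate control, because it lacks the second binding interface and could look diffuse.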